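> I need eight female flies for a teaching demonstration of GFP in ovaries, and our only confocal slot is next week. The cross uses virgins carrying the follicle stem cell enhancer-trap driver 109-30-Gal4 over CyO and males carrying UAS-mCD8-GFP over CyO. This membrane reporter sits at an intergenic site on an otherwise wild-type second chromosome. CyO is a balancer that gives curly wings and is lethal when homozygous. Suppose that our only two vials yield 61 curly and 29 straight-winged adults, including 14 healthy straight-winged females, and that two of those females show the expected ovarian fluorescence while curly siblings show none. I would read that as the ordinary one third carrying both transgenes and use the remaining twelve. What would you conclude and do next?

Each parent passes on either its transgene or CyO. The quarter of zygotes receiving two balancers dies, leaving two curly adults for every straight-winged adult carrying both transgenes. Among 90 flies, the expectation is 60 and 30, and the observed 61 and 29 could hardly be closer.

The driver is an insertion as well as a source of Gal4, so it could disrupt a gene needed in the ovary. In the selected females, however, it lies opposite an otherwise wild-type chromosome whose reporter is intergenic. There is no evident route to losing both copies of any gene, and a recessive defect should be covered. Gal4 or a membrane-bound GFP could also burden the cells expressing it, but the straight-winged class is present in full numbers, the females are healthy, and the two examined ovaries gave the expected pattern.

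The balancer could mislead if its wing phenotype were weak, as can happen with cool rearing. That would move flies with only one transgene into the straight-winged class. The counts show no such excess, and both sampled females fluoresced. Non-virgin mothers could likewise produce offspring lacking the reporter, but the mothers are stated to be virgins and nothing observed suggests otherwise.

Ovaries, particularly yolky egg chambers, are known to autofluoresce, and a UAS reporter can leak without its driver. The curly siblings have the same tissues and carry one transgene or the other, yet show no signal. Together with the expected pattern in the straight-winged females, this makes driver-dependent GFP by far the most likely explanation.

The ordinary reading can be accepted with high confidence. Twelve females remain for a demonstration needing eight, which leaves four spare, and a week is well within their reproductive life. No new cross or further genotyping is warranted. Keep the twelve on fresh food with a few males, give them the usual yeast paste for a day or two before dissection so that the ovaries are well developed, and use them in the booked confocal slot.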